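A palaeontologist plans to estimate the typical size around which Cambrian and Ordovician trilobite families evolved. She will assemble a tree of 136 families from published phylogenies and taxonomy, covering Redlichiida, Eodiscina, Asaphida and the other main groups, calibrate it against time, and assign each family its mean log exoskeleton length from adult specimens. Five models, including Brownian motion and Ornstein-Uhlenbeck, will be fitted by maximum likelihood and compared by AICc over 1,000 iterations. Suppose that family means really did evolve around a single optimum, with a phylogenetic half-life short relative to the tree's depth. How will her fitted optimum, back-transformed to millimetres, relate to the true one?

The fitted Ornstein-Uhlenbeck optimum is essentially a weighted average of the family values, with weights reflecting shared ancestry. When the half-life is short relative to the tree's depth, ancestral size is quickly forgotten and most families behave as nearly independent draws around the optimum. This makes the optimum well determined, even if the half-life itself is estimated poorly.

The small and uncertainly placed Eodiscina might seem to threaten this. If they occupied a separate size regime, a single optimum would blend two different ones and model choice could shift. Under the stated assumption, however, they belong to the same distribution as the rest. Misplacing them mainly changes covariances that are already weak. Even a handful of families five times smaller than the others would move the average by only roughly 5–10%, and dropping them for being small would introduce an upward bias.

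A separate question is whether measured fossils represent their families. Random sampling errors largely cancel across 136 values, but a consistent preference for large, complete specimens would not, and a 10% excess throughout would raise the optimum by 10% without affecting AICc. Using adults removes the largest source of mismatch, and nothing given suggests a remaining bias big enough to change the typical size materially.

Her back-transformed optimum should therefore lie close to the true one, with no important systematic displacement. For illustration, a between-family SD of 0.7 natural-log units gives a standard error of roughly 0.06, or a 95% interval of about 12% either way, somewhat wider with residual relatedness. The bias from exponentiating such a precise estimate is well under 1%. The result is a geometric mean length, which falls below the arithmetic mean but is the correct counterpart of an optimum on the log scale, so it needs no lognormal correction.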